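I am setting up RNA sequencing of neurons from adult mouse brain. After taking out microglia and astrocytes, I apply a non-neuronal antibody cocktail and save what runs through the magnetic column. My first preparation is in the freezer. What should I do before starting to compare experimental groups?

Check Cldn5, Pecam1 and Olig2 against Map2 by RT-qPCR first. The cocktail can achieve 90% purity or more, but escaping endothelium or oligodendrocytes can distort group comparisons. For residual endothelium, put about 10 µL of CD31 MicroBeads in with the anti-biotin beads. For residual oligodendrocytes, try anti-O4 depletion beforehand. Outcomes vary by laboratory, so repeat the markers after either change. Measure recovery too, as it spans roughly 24,000 to 450,000 cells or more. If RNA is under about 100 ng, make all libraries by one low-input method.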